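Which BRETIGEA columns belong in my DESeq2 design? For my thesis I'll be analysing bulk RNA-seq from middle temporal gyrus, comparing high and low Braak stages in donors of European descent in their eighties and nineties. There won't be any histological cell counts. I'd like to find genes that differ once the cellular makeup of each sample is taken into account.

The usual move is to paste in all six columns, and its flaw is that the oligodendrocyte progenitor (OPC) column is unreliable in this tissue. Markers for the other types correlate across samples at around 0.4–0.8. For OPCs the median is about 0.1. Nothing in the output warns you, so you appear to have controlled for something you have barely measured.

Your default should be neurons, oligodendrocytes, astrocytes, endothelial cells and microglia. Here is how to decide whether OPCs can join them.

1. Start with normalised, log-scale expression. For each type, calculate Pearson correlations across donors between all pairs of its top 100 markers, and take the median.
2. Do the same for random genes with matching expression levels. This tells you how much correlation you get from background alone.
3. Sample 25 genes at random from each type's top 250 markers and estimate composition. Repeat until you have 100 sets of estimates. Keep the marker numbers equal across types, since the known instability of OPC estimates comes from the digital sorting algorithm with fewer OPC markers, which could itself contribute.
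4. Within each type, correlate the donor estimates between repeats.
5. Accept OPCs if their marker median is roughly 0.4 or higher, well clear of background, and their repeats agree about as closely as the other types' do. Treat 0.4 as a guide, and a pass as evidence of consistency only.

A failure won't identify the reason. The genes might be poor OPC markers, or OPC numbers might be so similar between donors that noise takes over.

The five-type approach has been used, though without a comparison showing that it gives better differential expression results than keeping OPCs. Unless they pass step 5, fit the five scores with your usual covariates, and write in your methods that OPC changes were not modelled.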